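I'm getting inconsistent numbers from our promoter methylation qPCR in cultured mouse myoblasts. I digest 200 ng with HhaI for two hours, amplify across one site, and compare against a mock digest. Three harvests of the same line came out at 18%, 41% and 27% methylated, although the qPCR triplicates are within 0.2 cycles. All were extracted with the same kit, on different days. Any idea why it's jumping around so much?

My best bet is that digestion varies between preps, because any uncut DNA reads as methylated. Tight triplicates only vouch for the qPCR, and your whole spread is about 1.2 cycles.

Redigest all three DNAs side by side, in duplicate, and run them on one plate. Add an amplicon across a HhaI site in an unmethylated CpG island, such as the Actb promoter, and another with no site.

- If the unmethylated control stays above a few percent, digestion is incomplete. Use 20 units in 50 µl for four hours to overnight, and repurify any prep that still resists. An extra dry spin before elution reduces ethanol carryover.
- If the no-site amplicon differs between mock and digest, unequal input is contributing. Normalize to it, and split one well-mixed DNA and buffer mixture, adding 50% glycerol to the mock in place of enzyme.
- If both controls pass and the differences persist, they are probably biological. Match passage number, confluence and time since feeding, since crowded myoblasts start differentiating.

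Check that your mock dilutes linearly too, as digest buffer can affect qPCR efficiency. If the harvests still disagree, bisulfite amplicon sequencing will give you an independent measurement and show whether neighbouring CpGs behave the same way.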